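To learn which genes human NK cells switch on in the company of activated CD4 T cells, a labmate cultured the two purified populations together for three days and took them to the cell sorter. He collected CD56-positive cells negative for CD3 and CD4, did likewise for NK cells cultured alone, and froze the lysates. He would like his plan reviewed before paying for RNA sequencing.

His sort required CD3 and CD4 negativity after days of contact with activated T cells. Such NK cells can carry acquired CD3 and appear CD4-dim, so real NK cells, probably those that met T cells, risk going to waste. Sequencing cannot recover them. He should repeat the culture, staining the purified NK cells with CFSE before combining them, then separate conjugates with EDTA and sort live, dye-positive singlets regardless of CD3 or dim CD4. The effect on expression profiles is uncertain, but sorting the previously excluded NK cells separately would reveal it.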